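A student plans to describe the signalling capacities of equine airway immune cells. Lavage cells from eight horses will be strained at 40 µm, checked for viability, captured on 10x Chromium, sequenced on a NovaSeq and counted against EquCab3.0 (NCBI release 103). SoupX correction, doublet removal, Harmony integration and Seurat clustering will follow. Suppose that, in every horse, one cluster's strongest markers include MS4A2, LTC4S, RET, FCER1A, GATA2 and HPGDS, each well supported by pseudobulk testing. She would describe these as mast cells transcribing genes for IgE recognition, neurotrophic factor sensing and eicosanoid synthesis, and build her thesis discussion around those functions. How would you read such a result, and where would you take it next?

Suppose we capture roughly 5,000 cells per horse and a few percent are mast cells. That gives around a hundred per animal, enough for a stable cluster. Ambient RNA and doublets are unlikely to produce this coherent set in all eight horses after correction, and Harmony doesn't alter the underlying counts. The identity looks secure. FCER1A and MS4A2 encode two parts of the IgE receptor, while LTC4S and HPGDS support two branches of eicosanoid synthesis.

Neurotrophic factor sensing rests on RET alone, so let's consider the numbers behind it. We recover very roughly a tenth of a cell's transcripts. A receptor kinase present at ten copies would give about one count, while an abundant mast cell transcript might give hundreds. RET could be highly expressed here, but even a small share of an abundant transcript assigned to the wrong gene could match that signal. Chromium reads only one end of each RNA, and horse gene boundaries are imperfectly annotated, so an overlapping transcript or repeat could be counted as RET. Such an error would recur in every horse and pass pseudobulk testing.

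Which abundant transcript could supply enough counts to rank beside FCER1A? Tryptase is an obvious candidate, and it isn't among the markers listed. With largely automated annotation, a whole tryptase locus could even carry the wrong name. Reads would then align uniquely to exons labelled RET, so we need to know what the sequence encodes. The alternatives are easy to separate, since RET is a kinase of about 1,100 residues and tryptase a serine protease of about 275.

I'd keep the mast cell identity and the IgE and eicosanoid themes, but withhold neurotrophic sensing. She should translate the gene model receiving those counts and align it with human RET and tryptases. A close tryptase match with its catalytic histidine, aspartate and serine intact would mean correcting the label and dropping the third theme.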